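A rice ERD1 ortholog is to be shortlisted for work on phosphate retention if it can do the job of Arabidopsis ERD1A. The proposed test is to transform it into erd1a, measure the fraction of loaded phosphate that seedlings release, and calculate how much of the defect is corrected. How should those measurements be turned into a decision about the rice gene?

Let W, K and T be release from wild type, knockout and transformant. The defect is K − W, and the amount corrected is K − T, so fractional rescue is R = (K − T)/(K − W).

Since K is about 2W, an inactive gene gives T ≈ 2W and R ≈ 0. But T also depends on expression. Authentic ERD1A, strongly driven by 35S, gives 2W to 3W despite restoring growth, so its R lies between about 0 and −1. From its native promoter it gives T ≈ W and R ≈ 1. Under strong expression, then, a low R cannot separate an inactive gene from a working one.

It follows that the rice sequence should be driven by the Arabidopsis ERD1A promoter. Assay several independent lines, with ERD1A in the same cassette as the positive control.

Must a functional rice gene pass this test? No. The promoter is proven for ERD1A, but a foreign protein might accumulate or localize poorly, so check both if R stays low. Shortlist the gene if these lines give R near 1.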